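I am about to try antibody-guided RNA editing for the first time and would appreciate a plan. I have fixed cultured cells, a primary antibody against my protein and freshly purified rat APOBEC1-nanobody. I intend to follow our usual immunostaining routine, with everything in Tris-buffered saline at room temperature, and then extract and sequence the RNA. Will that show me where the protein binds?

Your signal forms as tethered enzyme slowly converts nearby C to U, reaching perhaps a quarter of molecules overnight at best. Your routine would probably suppress it, because 75 mM NaCl or 25 °C can each leave nothing visible by Sanger sequencing.

Use that reversible inhibition during targeting by binding and washing in PBS on ice. Next, give two cold rinses in buffer with about 20 mM total NaCl, and hold the cells in it at 37 °C overnight. Other groups have had mixed outcomes, so first try your preparation on plain RNA at 20, 50, 75 and 150 mM.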